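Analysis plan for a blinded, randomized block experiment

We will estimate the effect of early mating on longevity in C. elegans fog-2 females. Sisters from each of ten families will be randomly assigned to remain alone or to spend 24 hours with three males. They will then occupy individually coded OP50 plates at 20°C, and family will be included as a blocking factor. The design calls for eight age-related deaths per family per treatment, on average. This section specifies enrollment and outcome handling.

The control females will never carry sperm, which leaves them prone to vulval rupture. This can remove over half, whereas wall desiccation should remove around 1%. Their mated sisters will be largely protected from rupture, but even this short mating can cause internal hatching in about half. A standard hermaphrodite allowance would leave the blocks badly underfilled.

We will therefore assume 40–45% retention and enroll 8 / 0.40 = 20 females per family per treatment, with additional pairings to cover mating failure. As evidence from other laboratories is inconsistent, a preliminary cohort will be observed until all have died, and enrollment will be revised accordingly.

Rupture will mean visible extrusion of the intestine through the vulva. Scorers will enter a day and cause for every loss, and causes will be tabulated by treatment, since randomization does not ensure that the remaining animals are comparable.

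The primary estimate will be labeled conditional on freedom from rupture and hatching. Censoring may be informative, so a sensitivity analysis will count both outcomes as deaths.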